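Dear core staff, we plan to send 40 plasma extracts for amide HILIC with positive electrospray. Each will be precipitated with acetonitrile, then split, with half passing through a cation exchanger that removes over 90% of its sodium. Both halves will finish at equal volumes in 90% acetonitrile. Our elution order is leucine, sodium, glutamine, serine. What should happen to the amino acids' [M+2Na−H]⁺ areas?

Solvent mismatch is the usual worry in HILIC, but both halves end up in the same acetonitrile-rich liquid. What interests us is that you are removing an abundant companion of your targets just before a sensitive detection step. Such companions often hold signals down. Enzymes that detect a diatom sugar polymer, for instance, can give nothing until it is purified, possibly because other polymers inhibit them.

Your companion is sodium, whose broad band suppresses ionization while also supplying the adduct. Counting only supply, you would underestimate some peaks and mistake their growth for failed cleanup.

On the limited evidence available, expect the glutamine and serine adducts to grow. For polar amino acids eluting after sodium, suppression probably limits signal more than sodium supply does. Decreases are known only for the earliest, least polar ones, such as leucine. Please have us confirm removal using the sodium formate cluster at m/z 226.95, then compare absolute adduct and protonated areas separately between the halves.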